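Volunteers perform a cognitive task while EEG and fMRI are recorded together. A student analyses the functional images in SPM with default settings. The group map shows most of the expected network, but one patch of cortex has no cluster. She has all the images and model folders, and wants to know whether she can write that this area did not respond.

**What must she establish first?**

She must establish that the area was tested, by overlaying the group and individual masks on the anatomy and inspecting each mean functional image for dark patches.

**Why might it have gone untested?**

EEG equipment, probably the cables, can darken cortex below SPM's cutoff of 80% of global mean intensity. Voxels lost in one volunteer disappear from the group analysis.

**What if it was excluded?**

If signal remains, she can lower the intensity threshold, supply an explicit brain mask, refit both levels and confirm coverage. Otherwise, she should report it as not assessable.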